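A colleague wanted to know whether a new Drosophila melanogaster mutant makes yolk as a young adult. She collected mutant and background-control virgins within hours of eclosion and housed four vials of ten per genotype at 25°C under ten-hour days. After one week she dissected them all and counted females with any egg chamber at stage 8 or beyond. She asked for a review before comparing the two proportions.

Counts like these arise as egg chambers mature and take up yolk. In newly eclosed females held near 11°C under short days, yolk incidence rises, dips around week three and rebounds, so one dissection date can misrepresent arrest. Her flies, however, lived at 25°C, where short days do not induce that dormancy and normal females should all have yolk within a week. Her single endpoint answers her question. She should compare the proportions as planned, treating vials as replicates, and she needs no extended time course.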